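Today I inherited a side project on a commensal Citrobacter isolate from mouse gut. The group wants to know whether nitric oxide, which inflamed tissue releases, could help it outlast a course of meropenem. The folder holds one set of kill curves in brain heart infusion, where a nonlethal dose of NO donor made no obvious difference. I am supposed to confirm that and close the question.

Repeating those curves would only tell me about brain heart infusion again. Enteric cells in rich broth apparently keep enough proton motive force under NO for β-lactams to go on killing. The evidence is slim and concerns imipenem in E. coli and Salmonella, so I must test my own pairing.

My priority is a parallel exponential culture in minimal salts with 0.4% glucose, at identical doses, density and shaking. Each medium gets untreated, donor, meropenem and combination tubes, with growth recorded. Provided meropenem kills well, I will score protection as log10 of the combination's surviving fraction over the drug-only fraction.

I also need a positive control, so I will run CCCP with and without meropenem, starting near 50 µM and keeping it nonlethal.

Fifteen minutes into NO exposure, I will stain with 1 µM DiSC3(5), feeding broth cells amino acids and minimal cells glucose. Untreated and depolarized samples will scale the fluorescence rise.

If only CCCP protects, I will examine dose, donor decay and detoxification. Killing despite deep, lasting depolarization would count against the mechanism.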